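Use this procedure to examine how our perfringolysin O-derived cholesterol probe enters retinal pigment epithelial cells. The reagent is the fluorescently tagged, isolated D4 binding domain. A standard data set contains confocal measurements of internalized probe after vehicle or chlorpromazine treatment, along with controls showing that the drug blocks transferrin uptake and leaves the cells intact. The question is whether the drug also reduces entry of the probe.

1. Check what the cells received, because this determines the controls. With a pore-forming toxin, an otherwise tolerated inhibitor can increase membrane damage and appear not to block uptake. Such experiments need permeabilization counts under the combined treatment and retesting at lower toxin doses. Isolated D4 binds cholesterol but lacks the domains needed to make a pore. There is no pore injury for the drug to worsen, so proceed with the standard comparison.

2. Keep the usual probe concentration, and use identical timing and microscope settings for both groups so that their intensities are comparable.

3. Subtract background and measure intracellular fluorescence per cell. Exclude the cell surface, since bound probe has not necessarily entered.

4. Divide the drug-treated value by the vehicle value within each experiment, because labeling varies between days.

5. Report a reduction as chlorpromazine-sensitive entry, and no change as insensitivity under these conditions. Confirm with unrelated perturbations before naming a route, since the drug is not specific to clathrin.

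6. Restrict the conclusion to the probe, because other cargoes, including the whole toxin, may enter differently.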